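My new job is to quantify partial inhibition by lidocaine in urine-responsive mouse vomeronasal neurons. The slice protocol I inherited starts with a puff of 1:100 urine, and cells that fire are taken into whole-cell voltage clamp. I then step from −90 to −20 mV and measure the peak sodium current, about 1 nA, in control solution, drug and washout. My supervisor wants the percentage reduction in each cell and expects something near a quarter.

Does urine limit me here? It would if I were measuring block of the sensory current itself, which is only a few picoamperes. Then I would screen apical neurons with 10 nM estradiol disulfate (E1050), aiming for around 500 pA. But urine only identifies my cells. The current I measure comes from a voltage step, and a quarter of it is about 250 pA, far above noise. I will keep the protocol, subtract leak, monitor series resistance, calculate 1 − I(drug)/I(control) for each neuron and confirm washout.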